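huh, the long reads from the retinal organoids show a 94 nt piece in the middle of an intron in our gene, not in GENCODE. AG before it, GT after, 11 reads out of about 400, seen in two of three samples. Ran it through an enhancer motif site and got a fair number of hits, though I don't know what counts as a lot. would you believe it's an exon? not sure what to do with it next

Yes, I'd provisionally believe it's a real, rarely included exon, provided those reads join it to both neighbouring exons at consistent boundaries. Canonical splice sites and two independent samples are good evidence, and retina uses many unannotated exons. At about 3% inclusion, missing it in one sample could just be sampling. Whether it does anything is a separate question. I'd ignore the raw enhancer count, because those motifs turn up in almost any sequence. A better yardstick is about 100 nt of intron on each side, skipping the splice signals: real exons tend to have denser enhancers and sparser silencers than their own flanks. That contrast is often weak in rarely included exons, though, and antisense Alus are silencer-poor even when unspliced, so your reads count for more.

Start by looking at the 11 reads in IGV. Check that they are distinct molecules, map uniquely and align cleanly across both junctions. Then score the splice sites with MaxEntScan or SpliceAI, look at conservation and repeat overlap, and search for both junctions in public retinal RNA-seq. Conservation would favour a regulated exon, while an Alu overlap would point more towards incidental splicing. If only one donor's organoids have it, look for a nearby variant that creates or strengthens a splice site.

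At the bench, run RT-PCR on all three samples with primers in the flanking exons, looking for a band 94 bp larger. That will be faint, so also pair a primer inside the new exon with one in a neighbouring exon, include a no-RT control and Sanger sequence the products. Confirming both junctions settles that it is spliced in.

Since 94 isn't a multiple of three, inclusion within the coding region would shift the frame and probably trigger nonsense-mediated decay, unless the resulting stop lies in the last exon or within about 50 nt upstream of the last junction. Your 3% could therefore be a considerable underestimate. Treat a few organoids with 100 µg/ml cycloheximide for 4 to 6 hours, alongside vehicle, and check that a known decay target rises. A clear increase would make it a candidate poison exon, worth following across differentiation. If it stays rare and isn't conserved, I'd record it as a minor isoform and move on.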